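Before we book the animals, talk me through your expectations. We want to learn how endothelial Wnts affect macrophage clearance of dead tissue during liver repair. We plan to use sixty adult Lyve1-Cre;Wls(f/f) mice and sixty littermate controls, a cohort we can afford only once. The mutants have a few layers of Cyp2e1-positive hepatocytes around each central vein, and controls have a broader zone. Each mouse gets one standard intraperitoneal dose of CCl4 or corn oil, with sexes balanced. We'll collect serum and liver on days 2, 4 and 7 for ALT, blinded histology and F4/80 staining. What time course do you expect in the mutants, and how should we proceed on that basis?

I'll start with how much dead tissue each genotype will have to clear. CCl4 needs activation, mainly by Cyp2e1, so the lesion follows that enzyme's territory. In controls I expect ALT to peak around days 1 to 2, with obvious centrilobular necrosis on day 2, macrophages filling shrinking lesions on day 4, and near resolution by day 7.

The mutants have a narrower zone. Taking three cell layers against eight for illustration, around a vein two cells in radius, the susceptible areas are in the ratio 21 to 96. That is four to five times less tissue at risk before any macrophage responds, enough to swamp even a twofold slowing of clearance. The remaining positive cells don't guarantee a lesion either. Wnt drives Cyp2e1 expression, so they may stain yet activate too little CCl4 to die at a standard dose.

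I therefore expect lower ALT and small or absent lesions in mutants on day 2, fewer accumulated macrophages on day 4, and nearly normal tissue on day 7. That could be misread as faster repair or defective recruitment, though neither need have occurred.

Could I normalise to day 2 injury? The design gives ten mice per genotype, treatment and day, which is reasonable for ordinary variation, and blinding and balanced sexes cover the usual biases. But normalising fails if necrosis is near zero, and small lesions may clear faster simply because of their size. Corn oil controls cannot correct for either problem.

The risk that the mutants have too little injury to reveal anything about clearance is too high for a cohort available only once. I would hold the booking and pilot about four mice per genotype, measuring necrotic area and ALT at 24 to 48 hours. Only substantial, comparable injury would justify proceeding with CCl4. Otherwise, as I think likely, the cohort should go to an injury independent of Cyp2e1, such as a focal thermal lesion of fixed size.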